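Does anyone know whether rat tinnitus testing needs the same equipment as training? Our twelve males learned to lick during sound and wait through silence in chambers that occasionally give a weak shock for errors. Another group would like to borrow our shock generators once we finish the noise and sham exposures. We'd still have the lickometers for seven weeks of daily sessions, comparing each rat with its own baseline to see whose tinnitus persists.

Hang on to the generators. Once errors go unpunished, waiting breaks down, and your shams will look as though they have tinnitus too. Run everyone at their existing mild current and intermittent schedule: no shocks in the opening two seconds of silence, at most half of silent licks punished, and ceilings of two per preceding band and ten per session. Affected rats can keep licking despite this, while shams should stay low. Going without shock suits only two or three widely spaced sessions judged against the range of time-matched shams, and evidence for that option is thin.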